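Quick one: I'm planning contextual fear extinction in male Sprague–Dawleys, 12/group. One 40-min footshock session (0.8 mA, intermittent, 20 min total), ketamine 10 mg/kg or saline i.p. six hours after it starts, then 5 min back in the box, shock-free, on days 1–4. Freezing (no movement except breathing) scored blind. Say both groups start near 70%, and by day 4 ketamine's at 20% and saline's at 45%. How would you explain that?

I'd read that as ketamine speeding the extinction of contextual fear, provided the difference holds up against the variation among rats. Both groups learn that the box is now safe, but saline rats drop 25 points and ketamine rats drop 50.

The matching start matters. Six hours after training is early enough for a drug to affect consolidation, but if ketamine had simply blocked the memory, you'd expect less freezing on day 1. Instead, the gap opens with repeated shock-free exposure.

Could handling, the injection or being put in the box make the rats keep still and pass for fear memory? To explain your result, that would have to produce a lot of immobility, and unequally between groups. Unshocked rats mostly explore a chamber and freeze very little, nowhere near 70%. Both groups also get the same handling and a single injection, long before testing, so this won't account for a 25-point gap. Ketamine's acute motor effects at this dose last roughly an hour or less and will be over by the first test.

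The likely explanation is a lasting change in plasticity. Brief NMDA receptor blockade can trigger glutamate release and BDNF and mTOR signalling, which could help prefrontal and hippocampal circuits learn and retain the new safety association, although freezing alone won't identify the pathway. The statistic to report is the treatment-by-day interaction in a repeated-measures analysis.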